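When every deviation is recorded as variety, noise looks like richness. Viral RNA from an artificial bloodmeal can carry rare false base changes, probably caused by oxidation. Spread over thousands of otherwise uniform positions, they inflate diversity while earning good quality scores. Neither a strict score nor a control that misses the affected material protects the count.

**Exercise**

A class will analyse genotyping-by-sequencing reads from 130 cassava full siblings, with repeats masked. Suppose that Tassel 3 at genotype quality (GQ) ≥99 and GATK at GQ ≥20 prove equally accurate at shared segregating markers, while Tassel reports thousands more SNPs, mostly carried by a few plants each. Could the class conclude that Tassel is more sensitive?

**Solution**

The extra finds are rare and lie outside the checked set, just where scattered errors on uniform material would appear. Monomorphic cassava sites match the uniform viral positions, and false heterozygotes match the altered bases. The class would be mistaking overcalling for sensitivity. Unlike a viral population, however, a family has predictable frequencies: an allele from one heterozygous parent should reach about half the offspring.

Even at GQ ≥99, Tassel can generate about thirty times GATK's spurious SNPs, though evidence for the size is thin. Shared segregating markers cannot reveal them. Group all sites into Mendelian classes, using heterozygosity boundaries of 0.2 and 0.8 and dividing the middle at minor allele frequency 0.37. Compare errors class by class, scoring every minor-allele call below 0.2 heterozygosity as a mistake.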